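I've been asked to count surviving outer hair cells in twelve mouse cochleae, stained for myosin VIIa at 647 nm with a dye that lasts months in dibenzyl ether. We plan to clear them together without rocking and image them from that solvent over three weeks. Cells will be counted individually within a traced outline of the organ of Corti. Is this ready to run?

Fading is the obvious worry, but this dye will outlast the queue.

What catches my attention is that the specimens will sit in a reagent for unequal times before an optical reading. A material's own light can change under treatment and be credited to the target. Tissue matrix, for instance, dims when crosslinking reagents are added, possibly through oxidation, so fluorescence understates the crosslinking.

My later cochleae may well change too. After one to two weeks in dibenzyl ether, the stria vascularis develops its own glow at 647 and 790 nm, which can pass for staining. To mislead me, though, that glow must fall within what I measure. The stria lies on the lateral wall, outside my outline, and I'm counting cells without comparing their brightness with it. I'll clear all twelve together, keep the three-week schedule and count as planned.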